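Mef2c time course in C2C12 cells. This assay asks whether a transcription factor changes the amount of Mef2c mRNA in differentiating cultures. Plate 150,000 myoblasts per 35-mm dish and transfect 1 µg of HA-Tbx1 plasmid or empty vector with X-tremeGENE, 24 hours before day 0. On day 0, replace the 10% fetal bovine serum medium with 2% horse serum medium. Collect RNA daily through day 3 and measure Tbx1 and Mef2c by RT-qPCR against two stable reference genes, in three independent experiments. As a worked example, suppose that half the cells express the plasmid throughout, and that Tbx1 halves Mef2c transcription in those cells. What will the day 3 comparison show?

I start with transcription, where half the cells make Mef2c RNA at the normal rate and half at half that rate. If decay is unchanged, message levels should follow, and four days after transfection little of the earlier RNA will remain. Extraction pools both populations, giving 0.5 × 1 + 0.5 × 0.5 = 0.75 of control. Losses during extraction and reverse transcription should affect the reference transcripts similarly and cancel.

Could fusion change that weighting? Myotubes can share Tbx1 protein with previously untransfected nuclei, pushing the ratio toward 0.5. That would need extensive mixing with enough Tbx1 to maintain repression. Fusion is incomplete at day 3, and the example holds the expressing fraction at half, so I would keep the estimate.

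I also wonder whether Tbx1, present before the serum switch, could delay differentiation and so lower Mef2c indirectly. A substantial lag could matter because Mef2c rises during differentiation, but nothing here establishes an additional effect beyond the stated halving. It would also still be a real change in Mef2c mRNA, which is what the assay asks about. Myogenin and myosin heavy chain measurements would help if I later wanted to claim selective repression.

I therefore expect day 3 Mef2c to be about 75% of the empty-vector level, with Tbx1 strongly elevated. That is a normalized shift of about 0.4 cycles, small enough to need precise qPCR. It would show that Tbx1 lowers Mef2c mRNA, without establishing direct action on the gene.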